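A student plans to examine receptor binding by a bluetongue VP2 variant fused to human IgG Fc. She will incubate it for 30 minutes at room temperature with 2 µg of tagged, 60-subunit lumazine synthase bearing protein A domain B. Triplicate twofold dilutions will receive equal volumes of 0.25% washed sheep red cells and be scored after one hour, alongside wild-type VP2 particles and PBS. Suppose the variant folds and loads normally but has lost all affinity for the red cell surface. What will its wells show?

I picture the variant first. During the 30 minutes at room temperature, its Fc is captured by domain B on the lumazine synthase shell, producing a particle that displays many copies of VP2. Dilution may release a few, but the shell is stable, and nothing in these mild steps should unfold the protein. When the red cells arrive, the particle collides with them repeatedly. Multivalency can turn weak contacts into a firm grip, but this VP2 has no affinity to amplify.

Could the scaffold supply the grip instead? Unoccupied domain B can bind immunoglobulin, and a 60-subunit particle could bridge cells if they carried enough of it. Washing removes plasma antibodies, though, and normal sheep red cells retain very little on their surface. Sheep IgG also binds protein A rather weakly, while the human Fc already occupies some of the sites and binds well. Neither lumazine synthase nor an ordinary purification tag has a recognised red cell receptor, and red cells lack Fc receptors. Agglutination would require enough stable bridges to hold a lattice across the well, and I see no likely source for them. A scaffold-only well would document this, but I would expect it to be negative.

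Now I follow a red cell. It spends the hour in isotonic buffer, remains intact, and sinks without being tethered to its neighbours. In a V- or U-bottomed well it slides to the lowest point. At a final concentration of 0.125%, the pellet will be small, so the PBS wells should guide when settling is complete.

I expect the variant wells to show compact red buttons at every dilution, just like PBS, with no measurable haemagglutination titre. Wild-type particles should give a diffuse mat at the higher concentrations, changing to buttons beyond their endpoint.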